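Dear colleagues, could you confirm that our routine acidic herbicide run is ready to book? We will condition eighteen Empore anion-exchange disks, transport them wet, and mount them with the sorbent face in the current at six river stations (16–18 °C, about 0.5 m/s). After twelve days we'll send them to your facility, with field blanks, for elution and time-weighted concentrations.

Thank you. One thing we check is whether a sampler will still be workable when it reaches us. Material left unprotected beyond its service life can fail before analysis begins, and nothing done to the extract repairs that.

Your disks would be bare for twelve days, and under those conditions they can start losing integrity at about seven. We don't know the cause, but you risk scattered or missing results at every station.

Please revise the plan before booking. If detection is enough, retrieve the bare disks after one to four days. For concentrations, add a 0.2 µm polyethersulfone membrane and use rates calibrated with it in place. Twelve days could still read low, because the fastest compounds reach half of equilibrium in six even when covered. We suggest two consecutive six-day sets, with each disk's condition logged at collection.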